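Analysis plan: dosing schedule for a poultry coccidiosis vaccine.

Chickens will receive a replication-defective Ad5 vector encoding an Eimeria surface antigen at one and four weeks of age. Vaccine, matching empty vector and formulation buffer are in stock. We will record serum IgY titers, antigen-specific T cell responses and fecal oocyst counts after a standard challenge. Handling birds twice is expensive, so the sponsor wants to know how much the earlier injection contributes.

A quick comparison of twice-vaccinated birds with birds given empty vector first could recommend an injection that farms do not need. In mice, previous Ad5 exposure usually reduces or eliminates antibody and CD8 responses to an antigen subsequently encoded by Ad5. If chickens behave similarly, that comparison will count harm to the controls as benefit from priming. Findings vary among laboratories and may not carry over to birds, so we will measure the effect here.

**Allocation.** Birds will be randomized to vaccine/vaccine (A), buffer/vaccine (B), empty vector/vaccine (C) or buffer/buffer (D), with matched doses, routes and dates. D establishes shedding without vaccination.

**Primary estimate.** The scheduling decision will rest on A versus B, because only B represents a flock vaccinated once with no earlier vector. The total priming effect is A − B in mean log10 titer, and ten raised to that difference is the fold change.

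**Components.** We will divide this total into an antigen-specific part, A − C, and a vector part, C − B. The vector part will receive its own confidence interval and two-sided test for each of IgY, T cells and oocyst output. For oocysts, a positive difference means poorer protection.

**Interpretation.** Lower titers in C than in B mean that A − C exaggerates the prime's value, while higher titers mean that it understates it. Increases are occasionally seen in mice with fiber-displayed epitopes and, on limited evidence and without explanation, with Friend virus antigens. Extra antibody will not be taken as proof of protection. Should A and C be similar and both outperform B, we will report that vector exposure may supply much of the gain.

**Validity checks.** Anti-Ad5 antibodies will be measured before the second injection to verify exposure. We will check the insert for a CD8 epitope known in this chicken line before interpreting absent responses. Oocyst counts below detection in both A and C will not be reported as equivalence.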